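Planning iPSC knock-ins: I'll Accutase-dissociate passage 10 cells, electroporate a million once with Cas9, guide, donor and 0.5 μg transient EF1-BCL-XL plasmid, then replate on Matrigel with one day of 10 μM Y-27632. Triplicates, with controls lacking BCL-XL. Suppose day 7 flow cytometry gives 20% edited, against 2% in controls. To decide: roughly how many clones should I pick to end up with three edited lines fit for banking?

The association with 20q11.21 deserves a thought, since extra BCL-XL is what gives cells with that amplification their advantage. But that advantage comes from permanent overexpression through repeated passages. Your plasmid acts for a few days and is diluted out. It does not generate the amplification, and protecting normal cells should, if anything, reduce the advantage of existing variants during electroporation. It could rescue some damaged cells, but to change your picking number greatly it would have to make something like half the edited clones abnormal. That seems unlikely after one brief exposure at passage 10. The tenfold gain is plausibly explained by survival of well-transfected cells that would otherwise die.

The larger loss will be ordinary editing attrition. Flow-positive cells can carry an imperfect junction, extra donor copies, an indel or deletion in the other allele, or occasionally an integrated plasmid, including the BCL-XL one. By day 7, unintegrated donor should contribute little signal, particularly if it is promoterless. As rough planning figures, I would expect half the positive clones to pass genotyping, and about 80% of those to pass genomic and pluripotency checks. That leaves around 8% of established, unsorted clones fit to bank.

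At that rate, about 40 clones yield three lines on average, while 60 yield about five and give you an 85 to 90% chance of at least three. I would aim for 60 established clones, picking roughly 70 to 80 across the three electroporations to allow for losses. If you can sort positive cells first, 15 to 20 established clones should do. These numbers assume a heterozygous knock-in is acceptable, and homozygous lines could take several times more. Before banking, check both alleles, donor copy number, absence of plasmid and karyotype, including a 20q11.21 copy-number assay because banding can miss it.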